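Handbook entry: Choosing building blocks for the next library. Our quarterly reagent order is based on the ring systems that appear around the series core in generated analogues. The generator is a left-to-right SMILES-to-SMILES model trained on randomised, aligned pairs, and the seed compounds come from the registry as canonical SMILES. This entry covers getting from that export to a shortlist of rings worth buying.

1. Shuffle each seed's atom numbering and write non-canonical SMILES until a string opens with the whole core, or completes it earliest. The model appears to copy early atoms and edit later ones, so canonical strings can protect a substituent while sacrificing the core.
2. If possible, supply the opening core tokens as already decoded, leaving attachment positions open. This adds a smaller gain.
3. Sample thousands of outputs per seed, then shortlist their rings. Evidence is limited to one series, so check against canonical inputs that more known scaffolds return before ordering.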